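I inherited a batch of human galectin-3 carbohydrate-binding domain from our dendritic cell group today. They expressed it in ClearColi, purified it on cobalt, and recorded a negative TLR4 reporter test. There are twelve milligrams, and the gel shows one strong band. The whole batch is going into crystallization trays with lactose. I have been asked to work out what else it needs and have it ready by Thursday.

Does the host leave anything behind that matters here? Protein from lipid IVA strains can carry bacterial stimulants, probably lipoproteins, that a TLR4 test misses. If I were putting this on monocytes or dendritic cells, I would treat it with polymyxin B resin and check it on CD14-rich monocytic reporters.

But all of it is going into crystal trays, where there are no cells to respond to bacterial ligands. I can skip both the resin and the reporters and prepare it as I would any crystallization sample.

What I need is homogeneous, soluble protein. I will run gel filtration to remove aggregates and exchange the imidazole for crystallization buffer, then check the fractions on a gel and pool the main peak. I will concentrate to about 10 mg/ml as a first try, add lactose, and spin out any precipitate. After measuring the concentration once more, I will set up our standard screens and freeze the remainder for optimizing any hits. Thursday looks manageable.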